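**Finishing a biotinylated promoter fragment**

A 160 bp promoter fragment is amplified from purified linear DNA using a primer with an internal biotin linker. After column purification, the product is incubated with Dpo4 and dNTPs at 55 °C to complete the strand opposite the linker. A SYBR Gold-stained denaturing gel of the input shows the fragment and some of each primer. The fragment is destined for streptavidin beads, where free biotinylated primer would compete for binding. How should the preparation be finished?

Column-purify straight after the 55 °C incubation, add ThermoPol buffer to 1X, and only then digest with Exonuclease I. In the unpurified mixture, cooling to 37 °C lets primers pair through short matches, and Dpo4 may extend them before they are digested. The resulting double-stranded dimers resist the exonuclease. Removing polymerase and dNTPs prevents this, whereas brief heating spares thermostable Dpo4. Reserve direct digestion for PCRs that leave primers undetectable. Because support is limited to qualitative observations, check for new short products on native and denaturing gels of undigested and digested samples.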